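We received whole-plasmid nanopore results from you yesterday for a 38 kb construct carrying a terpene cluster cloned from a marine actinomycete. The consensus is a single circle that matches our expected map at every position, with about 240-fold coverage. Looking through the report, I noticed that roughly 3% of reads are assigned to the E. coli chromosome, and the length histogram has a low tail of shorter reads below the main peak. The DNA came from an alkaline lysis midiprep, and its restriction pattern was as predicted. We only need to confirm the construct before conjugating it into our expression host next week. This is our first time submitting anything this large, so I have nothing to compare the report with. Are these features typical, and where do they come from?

Yes, both features are typical for a midiprep of a plasmid this size. A single circular consensus matching your map at 240-fold coverage, together with the predicted digest, confirms the construct, so you can go ahead with the conjugation.

The E. coli reads come from bits of host chromosome that shear during lysis and copurify with the plasmid. A few percent is routine, and low-copy constructs often show more. That DNA won't affect conjugation, since transfer starts from the plasmid's oriT inside the donor cell.

The shorter reads are mostly plasmid molecules broken during extraction, pipetting or library preparation, plus some of those host fragments. A 38 kb circle breaks more readily than a small plasmid, so a smooth, low tail is expected. A substantial deleted subpopulation would instead give a distinct second peak and a step down in coverage, and you describe nothing like that.

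Use this same prep to transform your donor strain, and keep a glycerol stock of the sequenced clone. If you're using ET12567/pUZ8002, transform it this week because it grows slowly. Afterward, check a few exconjugants by PCR at both ends and the middle of the cluster to confirm that it all arrived.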